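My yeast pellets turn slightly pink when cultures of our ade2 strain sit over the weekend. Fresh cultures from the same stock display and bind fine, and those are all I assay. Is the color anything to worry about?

No, that color is expected. An ade2 strain is blocked in adenine synthesis, so once it uses up the adenine in the medium, an intermediate accumulates and forms a red pigment in the vacuole. A weekend in spent medium is plenty for that, and since your fresh cultures display and bind normally, you can carry on as you are.

If you'd like to avoid the color, or ever need to use an older culture, these habits help:

1. Add extra adenine to both growth and induction media, at about 80 to 100 mg/L. Casamino acids supply essentially none, and ordinary YPD often runs short.
2. Put Friday's cultures at 4°C once they have grown, then dilute into fresh selective medium and grow overnight before inducing.
3. Run an unstained control if you do assay pink cells, because the pigment raises autofluorescence and can blur dim signals.

When you restreak, pick a typical colony even if there is an odd white one among the pink. White variants often carry a second mutation earlier in the adenine pathway or are respiration-deficient petites, which tend to grow and induce poorly on galactose. For the same reason, keep starting from your frozen stock every few weeks instead of passaging old cultures.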